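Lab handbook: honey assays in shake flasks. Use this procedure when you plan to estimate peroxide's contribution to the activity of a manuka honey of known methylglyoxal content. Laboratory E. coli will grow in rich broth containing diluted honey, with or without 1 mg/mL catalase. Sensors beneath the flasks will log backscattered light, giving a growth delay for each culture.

1. Prepare replicate methylglyoxal (MGO) flasks, with and without catalase, at mg/L = honey mg/kg × % w/v ÷ 100. This catalase dose usually shortens reagent MGO's delay in broth, so honey flasks alone could overstate peroxide.
2. Calculate the hours catalase saves in honey. Treat these as an upper estimate, since rescue within honey is unresolved.
3. If MGO rescue exceeds scatter, subtract its hours for a lower estimate, stopping at zero. This range is the first correction to try, though unvalidated.
4. Record any rescue beside the honey result, so readers can judge it.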